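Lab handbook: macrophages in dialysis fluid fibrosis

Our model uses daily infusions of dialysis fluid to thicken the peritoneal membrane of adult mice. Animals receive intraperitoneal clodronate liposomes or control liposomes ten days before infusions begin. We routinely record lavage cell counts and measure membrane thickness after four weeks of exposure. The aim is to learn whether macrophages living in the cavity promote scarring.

1. Collect liver, omentum and lavage from both groups 24 hours after dosing. Escaping liposomes kill most Kupffer cells even at our low dose, and later refilling masks the damage. Repeat when infusions start and finish.

2. Use 0.0625 mg per mouse (12.5 µl of 5 mg/ml stock, topped up to 250 µl with PBS). This limits neutrophil influx but does not confine depletion.

3. Count F4/80-high, CD11b-intermediate liver cells first, and only then assess TIM4. Fresh replacements lack it, so full numbers with reduced positivity reveal turnover.

4. Compare omental TIM4 within CD102 subsets, because it is concentrated in CD102-positive cells. Partial depletion here is plausible but needs checking with our liposomes.

5. Verify late cell origins by fate mapping or shielded chimeras, since replacements can become TIM4-positive.

6. Give one depleted group 100,000–200,000 purified congenic cavity macrophages on day eight and see whether scarring returns. Track donors, which can also enter the omentum. Without rescue or another independent test, record the result as an effect of depletion at multiple sites.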